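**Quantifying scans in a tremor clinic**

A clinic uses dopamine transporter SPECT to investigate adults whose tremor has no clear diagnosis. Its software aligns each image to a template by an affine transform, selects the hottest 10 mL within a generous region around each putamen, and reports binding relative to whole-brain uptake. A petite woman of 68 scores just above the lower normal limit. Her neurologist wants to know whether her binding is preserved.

Her result may be falsely reassuring. Striatal volume scales roughly as intracranial volume^0.4, so enlarging a small head to template size makes its striata disproportionately big. A fixed 10 mL then captures only their most active centers and overstates binding.

Instead, average the hottest **10 mL × DET^0.6**, where DET is the absolute determinant of the native-to-template affine transform, expressed in millimeters. If her DET is 1.8, sample about 14.2 mL per side. This removes much of the bias. Judge her lower side against normal limits recalculated by the same rule.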